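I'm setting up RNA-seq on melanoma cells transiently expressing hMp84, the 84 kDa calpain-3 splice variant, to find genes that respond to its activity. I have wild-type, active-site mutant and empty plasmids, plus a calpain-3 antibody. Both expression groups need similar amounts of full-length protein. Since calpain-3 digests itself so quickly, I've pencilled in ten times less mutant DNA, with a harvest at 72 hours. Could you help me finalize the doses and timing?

Start with equal DNA. The mutation stops hMp84 from cutting, but leaves its cleavage sites open to other proteases. Rapid autolysis describes the muscle isoform. For hMp84 in melanoma cells, expect comparable 84 kDa bands and similar fragments, perhaps lighter in the mutant. Your dilution would probably confound activity with protein dose.

That expectation rests on limited, qualitative evidence, so run a pilot.

1. Transfect all three plasmids at equal doses and harvest at 24, 48 and 72 hours, keeping attached and floating cells separate.
2. Blot them together, including parallel samples lysed directly in denaturing buffer to reveal breakdown during extraction.
3. Normalize the 84 kDa bands to loading, and adjust DNA only for a difference you measure.
4. Confirm the activity difference independently, ideally by substrate cleavage. Matching lanes do not mean the mutation failed.

Plan provisionally to collect RNA near 24 hours. Essentially only the wild type causes detachment, so by 72 hours its attached cells may contain little of the protein you want to study.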